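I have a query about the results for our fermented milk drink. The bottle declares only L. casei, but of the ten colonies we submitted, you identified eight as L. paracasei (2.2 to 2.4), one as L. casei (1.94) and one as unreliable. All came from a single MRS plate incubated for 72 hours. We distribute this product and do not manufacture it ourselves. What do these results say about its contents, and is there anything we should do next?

The results are consistent with the label, although the main organism recovered is probably L. paracasei. The two species are closely related, and many commercial strains sold as L. casei are now classified as L. paracasei.

The 1.94 score is below the usual species threshold of 2.0, so it doesn't establish a second species. The unreliable result most often reflects poor sample preparation. Ten colonies from one plate cannot exclude minority organisms or establish viable count or safety.

I would suggest the following:

- Ask the manufacturer for the strain designation and sequence-based identification.
- Have us repeat the two uncertain colonies from fresh subcultures with full extraction.
- If L. paracasei is confirmed, check whether local labelling rules require the current name.

Species-specific PCR is worthwhile only if the documentation leaves doubt.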